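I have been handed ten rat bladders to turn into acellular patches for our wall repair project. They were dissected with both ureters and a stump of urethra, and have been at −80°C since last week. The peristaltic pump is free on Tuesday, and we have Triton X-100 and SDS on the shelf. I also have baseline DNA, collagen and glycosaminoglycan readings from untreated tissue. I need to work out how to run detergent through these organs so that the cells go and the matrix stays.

If I rushed this and let each bladder fill and empty through its urethra, I would hand over thin patches that still held nuclear material. My instinct says that stretching should help detergent get in, but filling leaves two or three times as much DNA as open drainage. It also costs roughly half the collagen and even more of the glycosaminoglycan. Pressure damage and DNA settling out of stagnant fluid are the suspected causes, though neither is confirmed.

So the step I must get right is cutting off the apex.

1. The organs have had their minimum 24 hours frozen, so I will thaw a few at room temperature as a pilot.
2. I will remove each apex and connect both ureters using 26-gauge needles.
3. I will set 3 ml/min and watch the cut. Any swelling or pooling means I must unblock or enlarge it.
4. I will give 6 hours of 1% Triton X-100, 1 hour of deionized water and 2 hours of 1% SDS, followed by a 24-hour deionized water rinse.
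5. I will check DNA, collagen, glycosaminoglycans, DAPI sections and thickness against untreated bladder, and test an extract for cytotoxicity before anyone seeds cells.

I want no visible nuclear material and a nearly native wall. These settings have only narrow support, so my pilot has to show both. If I find a thin wall with nuclei, I will look at the outlet before touching the timings. Only then will I settle on the shortest SDS exposure that clears them.

I also need dry weights, since the 50 ng/mg DNA limit refers to dry tissue. I will divide each wet value by (1 − water fraction), which multiplies it by five at 80% water. I should have nuclease ready in case we miss the limit.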